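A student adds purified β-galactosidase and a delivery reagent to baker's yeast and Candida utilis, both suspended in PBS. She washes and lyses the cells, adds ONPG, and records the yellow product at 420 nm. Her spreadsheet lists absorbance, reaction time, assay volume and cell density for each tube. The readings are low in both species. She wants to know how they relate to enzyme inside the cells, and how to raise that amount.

While the reaction is linear, color accumulates in proportion to time and active enzyme. The number of cells sampled is proportional to volume times density. Activity per cell is therefore proportional to

A = OD420/(minutes × assay volume in mL × OD600).

Enzyme can be inside a cell or stuck to it. After blank correction, A = k(I + S), where k represents activity per unit of enzyme, I is the internal amount and S is the surface amount. The task is to raise I while removing S and checking k.

If the wall limited I, stripping it would increase A substantially. Yet with the peptide Xfect, both species acquire about as much activity intact as they do as spheroplasts. How a 465 kDa tetramer crosses is unknown, but digestion chiefly adds work and fragility. Buffer has the strongest influence, and growth phase also matters. Together they can raise activity in C. utilis two- to threefold. The procedure follows from this.

1. To raise I, harvest YPD cultures in early log phase, below an OD600 of 1. Wash the intact cells into salt-free 10 mM MES, pH 6.0, at about 4 × 10⁷ per mL.
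2. Combine 4–5 µg of enzyme with Xfect for 30 minutes at room temperature, and expose the cells for 60 minutes at 20–37°C.
3. To reduce S, wash with PBS, apply 1% trypsin in PBS for five minutes at 37°C, and wash again.
4. Lyse, calculate A, and convert it with a standard curve. Process cells given enzyme without peptide identically to estimate background.
5. To check k, assay free enzyme in MES and PBS.
6. To verify location, dip separate cells in 50 mM citrate, pH 4.0, return them immediately to PBS, and image with a titrated, permeant fluorogenic substrate. The rim should dim while the interior stays bright.

Note that I includes any enzyme held in endosomes. Support also extends to few strains, and small wall effects remain possible. Because these settings suit C. utilis, she should compare both buffers at early and mid-log phase in her baker's yeast.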